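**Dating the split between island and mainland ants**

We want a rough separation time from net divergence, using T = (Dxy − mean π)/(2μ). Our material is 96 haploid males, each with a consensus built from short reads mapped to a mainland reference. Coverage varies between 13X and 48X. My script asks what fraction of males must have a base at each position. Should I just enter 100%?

No, leave that setting permissive. Every added male gives a variable site another chance to fail, so 100% preferentially keeps reference-like sequence and shrinks both Dxy and π, distorting your date. Low coverage also shortens distances, and you should handle that by choosing males.

Find the coverage at which distance to the reference stops climbing, viewing island and mainland separately so ancestry cannot mislead you. Calculate both terms from males above it, scoring each pair over all its mutually called bases. Reserve the other males for coverage-matched relative comparisons, outside the dating.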